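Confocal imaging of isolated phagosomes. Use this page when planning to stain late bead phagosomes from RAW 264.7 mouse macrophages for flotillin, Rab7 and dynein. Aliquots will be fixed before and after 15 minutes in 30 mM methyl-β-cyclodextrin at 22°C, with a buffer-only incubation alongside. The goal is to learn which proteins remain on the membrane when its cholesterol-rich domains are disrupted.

1. Outline phagosomes from the bead image. Extraction roughly halves Rab7 and flotillin, so selecting by either stain could exclude depleted organelles.
2. Image equal numbers with fixed settings, and sum background-subtracted intensity over each whole phagosome, channel by channel. Dynein stays bound but becomes less clustered, so fading puncta can mimic loss, while dividing by Rab7 mimics a twofold gain.
3. Compare each protein with its buffer-only value across independent preparations. Findings are not consistent between laboratories, so retention needs confirming in your samples.
4. Trace dynein intensity around each rim and divide its standard deviation by its mean. This describes patchiness separately from amount.
5. Blot matched phagosome counts for dynein and Rab7. The two methods should identify the same declining proteins before you interpret either, and a slight dynein loss could escape both.

If the motor declines with its recruiter, describe both as depleted. If the recruiter declines without it, present dynein per phagosome beside the rim profiles, and test activity in an unfixed aliquot.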